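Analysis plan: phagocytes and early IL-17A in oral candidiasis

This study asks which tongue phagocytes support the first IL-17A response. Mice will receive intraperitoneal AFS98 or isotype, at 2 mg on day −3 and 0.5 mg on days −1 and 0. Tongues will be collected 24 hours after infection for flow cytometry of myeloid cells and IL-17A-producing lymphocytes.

The primary depletion endpoint will be the number of Langerin⁺ dendritic cells per tongue. This regimen is expected to remove most of them while leaving Langerin⁻ macrophage-like cells near control numbers. Assuming the macrophage clearance seen in other organs would therefore misassign any IL-17A defect.

1. To recover epithelial cells, we will trim off muscle and digest minced tissue in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I for 45 minutes at 37°C, omitting density gradients.
2. Live CD45⁺CD11c⁺MHCII⁺ cells will be classified by Langerin and CD11b. CD64 will not assign lineage, since tongue Langerin⁺ dendritic cells express it strongly.
3. Ly6C⁺CCR2⁺ recruits will be counted separately, as they could conceal resident losses.
4. Bead-based counts will be compared with infected isotype controls, because infection itself shifts these subsets. Uninfected groups with and without antibody will measure resident depletion.

Reduced IL-17A will be provisionally attributed to Langerin⁺ cell loss, although surviving cells might function differently. The expected pattern has limited support, so we will report confidence intervals and draw no conclusions about macrophages outside the gate.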